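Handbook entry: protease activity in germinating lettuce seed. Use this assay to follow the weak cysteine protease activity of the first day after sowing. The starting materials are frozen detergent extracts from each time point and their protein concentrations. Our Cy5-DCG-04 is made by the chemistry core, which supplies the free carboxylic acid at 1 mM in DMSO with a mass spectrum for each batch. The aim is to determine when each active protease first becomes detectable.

Bands in this assay form when the probe's epoxide bonds covalently to a protease's active-site cysteine, leaving a dye on the protein that survives electrophoresis. The usual commercial probe is an ethyl ester, and in extracts with few proteases most of its bands can be nonspecific. Users of that form can improve specificity by hydrolysing it for an hour in 10 mM NaOH and 10% DMSO. Our core already delivers the product of that reaction, so ordinary dilution is all we need.

1. Dilute 1 µl of stock with 9 µl of DMSO to make 100 µM probe, and keep it dark. Do not add base, which has no ester to remove here and could harm the epoxide or dye.
2. Bring the extracts to equal protein concentration in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. These enzymes generally favour mild acidity and need a reduced cysteine.
3. Prepare two 50 µl portions per time point. Give one 10 µM E-64 and the other matching solvent, then wait 30 minutes. The inhibitor occupies the active sites and so reveals any remaining background.
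4. Add 0.5 µl of diluted probe to each tube for a final 1 µM. Incubate for one hour at room temperature in the dark, timing all tubes alike so that they can be compared.
5. Heat in reducing SDS sample buffer to stop the reaction. Run equal loads and scan for Cy5 without saturating the detector.
6. Score only the bands that E-64 suppresses, since even the acid can give some background. Record the earliest sample in which each appears.
7. If those bands are weak, try a series of labelling times and choose the best ratio of competed signal to background. Simply labelling for longer may raise the background as well.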